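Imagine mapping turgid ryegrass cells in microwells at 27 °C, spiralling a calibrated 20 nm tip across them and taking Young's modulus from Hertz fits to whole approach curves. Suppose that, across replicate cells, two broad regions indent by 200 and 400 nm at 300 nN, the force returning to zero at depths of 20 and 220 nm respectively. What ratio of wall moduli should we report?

I'll start with what the fit would return. At a fixed force and tip radius, the Hertz modulus scales as depth to the power of minus three halves, so 200 against 400 nm makes the first region look about 2.8 times stiffer. The probe calibration cancels in that ratio, but the fit also assumes that all the indentation is elastic, and that error would cancel only if both regions departed from elasticity in similar proportion.

The unloading data tell me they don't. The first region recovers 200 minus 20, or 180 nm, and the second recovers 400 minus 220, also 180 nm. The unrecovered share is 10% in one and 55% in the other, and it accounts for the entire difference in depth. Whether it is plastic yielding or flow too slow to recover during retraction, an approach fit counts it as elastic softness. Replicate cells would simply reproduce that bias.

Can I then call the moduli equal? Both regions spring back 180 nm from 300 nN, giving an average unloading stiffness of about 1.7 N/m, and the same Hertz geometry would give a ratio of one. But these depths are ten to twenty times the tip radius, well outside the Hertz range for a sphere, and a deeper imprint may have a larger contact area. Some of the recovery also comes from the pressurised cell pushing its wall back out. I can't assume those contributions cancel, so equal recovery doesn't prove equal material moduli.

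I would not report 2.8 as a ratio of wall moduli. I would report an apparent elastic stiffness ratio of about 1:1, with residual depths of 20 and 220 nm as the real difference between the regions. A true wall modulus ratio would need shallow, reversible indentations or unloading fits that account for contact area and turgor, and revisiting the dents later would show whether they are permanent.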